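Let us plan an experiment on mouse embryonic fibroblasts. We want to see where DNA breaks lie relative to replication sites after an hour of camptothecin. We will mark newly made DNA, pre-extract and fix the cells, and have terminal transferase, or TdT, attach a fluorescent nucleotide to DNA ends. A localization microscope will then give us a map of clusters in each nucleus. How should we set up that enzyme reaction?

You will be tempted by whatever fills the map with dots. In fixed human cells given a bulky dye-dUTP, cutting the time or raising the natural dNTPs reportedly thins those dots out. But were the lost dots breaks? They might have been intact replication forks, which also carry 3′ ends. So ask how many dots the drug adds.

Borrow a serviceable human-cell recipe: 94 µL buffer and 4 µL TdT from the Click-iT TUNEL kit, with AF568-5-dUTP at 50 µM and total dNTPs at 10 µM, kept humid at 37 °C for 12 hours.

Ours are mouse cells, so we test it against two variants, one lasting an hour and one containing 100 µM dNTPs. Each gets drugged and undrugged coverslips, and each duration gets a coverslip without enzyme. Hold the thresholds fixed, count clusters per nucleus, and subtract undrugged from drugged.

We will map with the reaction that gives the widest gap while staying quiet without enzyme, taking the faster if two tie, and read every map against undrugged cells.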